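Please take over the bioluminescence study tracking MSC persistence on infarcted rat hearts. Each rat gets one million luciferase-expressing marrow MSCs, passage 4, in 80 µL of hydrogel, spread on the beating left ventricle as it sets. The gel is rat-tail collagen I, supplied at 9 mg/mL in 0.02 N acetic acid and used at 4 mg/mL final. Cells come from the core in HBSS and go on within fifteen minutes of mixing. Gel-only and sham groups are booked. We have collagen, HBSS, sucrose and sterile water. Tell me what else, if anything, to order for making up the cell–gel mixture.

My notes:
Each 80 µL dose needs about 36 µL of collagen stock, leaving 44 µL for everything else. That stock is really dilute acetic acid with protein in it, so I am carrying about 0.7 µmol of acid into each dose, roughly 9 mM. Can HBSS absorb that? Even the version with bicarbonate has only about 4 mM, plus under 1 mM phosphate, giving around 0.2 µmol of capacity. The mixture would probably sit near pH 4.5 to 5. Collagen would set poorly there, and undissociated acetic acid crosses membranes readily, so fifteen minutes could injure the cells. Tissue fluid would neutralise it eventually, too late to stop it running off a beating ventricle. Both losses would read as poor persistence, and neither the gel-only nor the sham group would reveal the cause.

The stock also contributes almost no salt, so topping up with HBSS gives a little over half normal tonicity. Sucrose could correct that, but it cannot neutralise anything. Concentrated PBS restores the salt and adds some buffering, although I still need base.

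Do I need a crosslinker or adhesive? Neutral collagen at 4 mg/mL should set within minutes on warm tissue, and rat-tail material is normally acid-extracted with its telopeptides intact, which favours gelling. I see no reason to add one. Nutrients are unnecessary for such a short hold, and a million cells occupy only a few microlitres, so they fit comfortably.

I'll order sterile 1 N NaOH and 10× PBS. Per millilitre, I'll combine 444 µL collagen, 50 µL of the PBS and about 9 µL NaOH on ice, then add 12.5 million cells in HBSS last, to volume, keeping it cold until application. Gel-only animals get the same mixture without cells. I'm very sure neutralisation is needed, but less sure of the exact base volume, so before the first rat I'll make one cell-free batch, adjust it to pH 7.2 to 7.4 and confirm it sets at 37°C.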